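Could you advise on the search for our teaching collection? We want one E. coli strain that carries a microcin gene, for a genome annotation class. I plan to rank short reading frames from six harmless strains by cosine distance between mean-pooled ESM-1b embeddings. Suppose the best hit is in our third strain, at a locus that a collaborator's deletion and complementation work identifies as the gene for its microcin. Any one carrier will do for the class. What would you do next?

Keep the cosine search and use the third strain. You need a single example of a gene that is present, and your collaborator's genetics establishes that without relying on any embedding.

The trouble with cosine arises when a search is used to rule genomes out. With mean-pooled ESM-1b vectors from a whole E. coli genome, it can leave a true microcin outside the first five hits, whichever other microcin serves as the query. Someone who wanted to call strains negative should rank by Manhattan or Euclidean distance on unnormalized vectors. Because results differ from lab to lab, they should also check that their pipeline retrieves known microcins from a complete genome.

Your choice doesn't rest on a negative. A microcin missed in one of the other five strains would leave the third just as suitable, so reranking would gain you nothing.

Record the hit's coordinates, the query that found it and the deletion and complementation evidence. Describe the strain as a confirmed carrier, leave the others unclassified, and build the class exercise around that locus.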